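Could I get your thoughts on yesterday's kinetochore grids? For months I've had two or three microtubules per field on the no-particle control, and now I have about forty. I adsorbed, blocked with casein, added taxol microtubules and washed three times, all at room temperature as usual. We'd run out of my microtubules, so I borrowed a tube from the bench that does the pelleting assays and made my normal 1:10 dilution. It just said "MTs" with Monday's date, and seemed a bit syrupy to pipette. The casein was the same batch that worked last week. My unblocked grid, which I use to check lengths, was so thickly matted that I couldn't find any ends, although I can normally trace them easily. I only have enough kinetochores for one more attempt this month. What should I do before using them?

The borrowed microtubules are probably far more concentrated than yours. Pelleting stocks often are, and both the syrupy feel and matted unblocked grid fit that better than failed casein.

1. Ask the owner for the concentration and buffer, and confirm they're taxol-stabilized with nothing else added.
2. Try 1:50, 1:100, 1:200 and 1:400 in room-temperature buffer with 10 to 20 µM taxol, using a cut tip. Your counts suggest about 1:150.
3. Make blocked no-particle and unblocked grids at each, looking for two or three per field on the former and your usual lengths on the latter.

If the blanks stay high at normal unblocked density, polymerize your own microtubules and make fresh casein. Thaw the kinetochores only after the same tube and dilution pass that day.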